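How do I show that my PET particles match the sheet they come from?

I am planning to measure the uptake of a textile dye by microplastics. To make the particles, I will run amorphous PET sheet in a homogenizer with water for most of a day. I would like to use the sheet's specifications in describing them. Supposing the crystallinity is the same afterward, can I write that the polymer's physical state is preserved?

Only the mobile part of amorphous PET contributes to the heat-capacity step at the glass transition, while the rigid amorphous part contributes nothing. That lets you see a change that crystallinity misses. Homogenizing amorphous film in water for a long time lowers the mobile share and raises the rigid share, and crystallinity barely moves.

Ask for differential scanning calorimetry on both the sheet and the dried particles, with the instrument calibrated for heat capacity. Specify the first heating, because a second one describes plastic that has been melted and has lost any trace of your treatment.

With all values per gram, take the step height ΔCp, the melting enthalpy ΔHm and the cold-crystallization enthalpy ΔHcc. Then mobile = ΔCp/(0.405 J/(g·K)), crystalline = (ΔHm − |ΔHcc|)/(140 J/g), and rigid = 1 − mobile − crystalline. If the step drops and crystallinity does not, the state was not preserved.

These numbers alone will not tell you whether dye uptake is affected. Go ahead with the uptake measurements, and describe the particles by their own three fractions.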